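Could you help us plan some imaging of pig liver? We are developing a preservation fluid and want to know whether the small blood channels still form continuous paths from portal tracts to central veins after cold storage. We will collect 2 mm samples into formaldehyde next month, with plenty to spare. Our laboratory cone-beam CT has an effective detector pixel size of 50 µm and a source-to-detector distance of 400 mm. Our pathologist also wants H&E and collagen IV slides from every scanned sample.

Let a pilot decide the preparation before you commit the collection to wax. Laboratory scanners can resolve cells in unstained paraffin, but experience elsewhere is inconsistent, and liver sinusoids may disappear because wax and protein are too close in density.

First, give a narrow paraffin core a long scan with drift correction and phase retrieval. Section and stain it, then see whether the channels on the slides can be traced in the volume. If so, keep using paraffin.

If contrast is insufficient, switch to freeze-drying, which fills the channels with air and makes the density step about three times larger.

1. Verify that your lyophiliser accepts ethanol. Establish acid concentration, timings and exposure on surplus tissue, and reserve adjacent pieces for conventional processing.
2. Measure each fixed sample, acidify it with acetic acid, and rinse with phosphate-buffered saline followed by ultrapure water. No eosin is needed.
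3. Take it through ethanol, snap-freeze it and lyophilise until successive weighings agree. Measure it again.
4. Secure it against movement inside a dry, sealed, thin-walled tube, without letting adhesive or wax soak in.
5. Scan it dry. Voxel size is effective pixel size × R1/(R1 + R2). A source-to-sample distance R1 of 10 mm and a sample-to-detector distance R2 of 390 mm give you 50 × 10/400 = 1.25 µm. Confirm that this puts several voxels across a shrunken sinusoid and lets you follow it.
6. Rehydrate, embed in paraffin, section and stain. Compare H&E and collagen IV with the controls, and register slides using vessels while allowing for warping.

Dried samples may retain just 30% or so of their volume, about two-thirds in length, with their layout largely preserved. Cracks and ice damage could mimic storage injury, so examine the controls closely. Evidence for drying is sparse, and both pig tissue and absolute channel widths need your own validation.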